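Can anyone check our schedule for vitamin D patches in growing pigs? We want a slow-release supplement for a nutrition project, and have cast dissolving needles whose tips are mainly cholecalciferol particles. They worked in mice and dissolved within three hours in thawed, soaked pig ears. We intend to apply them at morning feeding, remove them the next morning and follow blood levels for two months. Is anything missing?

Best answer: Test removal times on a few live pigs before fixing that schedule. Leave patches on for one, two and four days, then check the needles, measure the remaining vitamin and track blood levels against baseline. Take the earliest comfortable removal with tips gone, leftovers no longer declining and levels staying raised. Barely soluble, concentrated tips can require days in living pig skin, whatever soaked ears or mice suggest, so next-morning removal may pull your depot straight out. Data across formulations are scarce, which makes even two days only a first guess.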